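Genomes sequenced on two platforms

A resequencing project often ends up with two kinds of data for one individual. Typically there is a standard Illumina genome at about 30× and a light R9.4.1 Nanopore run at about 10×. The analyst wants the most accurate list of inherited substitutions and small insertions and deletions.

Use the short reads alone. Calling both sets jointly can roughly triple the error, even with a model trained for those depths, because sparse, noisy long reads muddy good evidence, especially for indels in repeats. Combination earns its place when Illumina coverage is under about 15×, or when Nanopore coverage nears 30× and SNPs or duplications are the priority. Findings differ among laboratories, so test an independent truth sample at your coverage, and combine only if 1 − F1 falls for the variant class you need.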